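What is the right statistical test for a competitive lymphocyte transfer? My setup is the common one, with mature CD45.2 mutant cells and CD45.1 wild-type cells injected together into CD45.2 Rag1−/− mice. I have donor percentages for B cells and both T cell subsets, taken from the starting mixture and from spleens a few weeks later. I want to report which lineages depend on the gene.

Most people normalize to input and test for a departure from one, but that assumes two wild-type donors would tie. For CD8+ T cells in these hosts, they may not. The CD45.1 side can win by a factor of two to ten without any mutation, even as CD4+ and B cells hold steady. You can thus get a highly significant, repeatable, apparently CD8-specific phenotype from an irrelevant gene.

The proper comparison is with a measured wild-type baseline.

1. Add recipients of wild-type CD45.2 plus wild-type CD45.1 cells to each experiment. This matters more than the choice of test, and no other lineage can substitute. Prefer littermates of the mutants, and keep competitors, hosts, sex, cell number and timing identical.

2. Work out one value per animal and lineage: L = log2[(output CD45.2/CD45.1)/(input CD45.2/CD45.1)]. Use that lineage's own input ratio.

3. For each lineage, fit the model L ~ group + experiment. Report the mutant-minus-control coefficient and its confidence interval. Raising two to that coefficient gives the gene's fold effect, assuming it multiplies with the marker effect.

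4. Plan sample sizes from the variation among your controls. Their CD8+ values might center anywhere around −1 to −3.3, which is too broad for a standard adjustment.

5. Verify that any effect tracks genotype, either with exchanged markers or with same-marker donors in separate hosts. The latter can overlook defects that appear only under competition.

6. Reserve claims about expansion until you have cell totals and data on division and death, since a changing ratio need not mean growth.

If you cannot add controls, describe a CD8+ skew as confounded with congenic background, and even lineages as having no detectable effect in this assay.

The evidence for this bias is narrow, coming from a single group's day 18 spleens. Your controls will show whether it holds under your conditions. Bone marrow chimeras have different biases and need a separate baseline.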